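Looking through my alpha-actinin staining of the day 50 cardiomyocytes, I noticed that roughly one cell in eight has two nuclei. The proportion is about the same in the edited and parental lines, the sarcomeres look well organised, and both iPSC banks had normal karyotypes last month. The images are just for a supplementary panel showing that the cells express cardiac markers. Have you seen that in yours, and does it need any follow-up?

That's normal, and it needs no follow-up. Binucleation is well described in iPSC-derived cardiomyocytes, and one in eight is unremarkable at day 50. As they mature, some cells divide their nucleus without completing cytokinesis, as happens in the human heart, where roughly a quarter of adult cardiomyocytes are binucleated.

With similar proportions in both lines, organised sarcomeres and normal karyotypes, nothing points to an editing or culture problem. Go ahead with representative fields for the panel, binucleated cells included. There's no need to quantify them for a figure showing marker expression.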